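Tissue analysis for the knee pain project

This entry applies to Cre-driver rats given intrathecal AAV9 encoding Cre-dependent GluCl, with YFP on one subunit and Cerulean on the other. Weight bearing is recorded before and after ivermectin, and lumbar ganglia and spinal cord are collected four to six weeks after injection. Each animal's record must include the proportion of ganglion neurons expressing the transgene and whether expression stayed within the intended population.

Score tag mRNA by RNAscope. Tagged channel protein can be too sparse for antibodies to distinguish expressing neurons, making counts sensitive to the threshold and probably too low.

1. Inject Cre-negative littermates with the same viruses. Leak can only appear where vector is present.
2. Obtain the kit, eGFP probe and control probes before culling, so tissue is processed promptly. The probe recognises YFP and Cerulean, but recoded tags need a match check.
3. Cut fixed cryosections with RNase-free technique to preserve the target.
4. Apply hydrogen peroxide to block endogenous peroxidase, then protease to let probes enter.
5. Hybridise at 40°C for two hours. Give matching sections the negative-control probe to define background and the positive-control probe to verify RNA quality.
6. Amplify and develop with Fast Red or a tyramide fluorophore. Costain for a neuronal marker so that negative neurons are counted too.
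7. Outline neurons and measure their intensity at fixed imaging settings, which keeps slides comparable.
8. Call a neuron positive above the negative-probe mean plus two standard deviations. This ties the decision to measured background.
9. Divide positives by all neurons scored, using roughly 300 or more per rat to limit sampling noise.
10. Score the Cre-negative animals identically to quantify leak. Check cell size or Cre-reporter overlap to confirm targeting, and probe the cord to detect spread.
11. Record the value as neurons containing mRNA for either subunit. The probe cannot tell the tags apart or demonstrate a functional channel.

Our preference rests on limited, qualitative evidence from mice, and other doses or promoters may give ample protein. Substitute immunostaining only after a pilot on injected rat tissue gives clearly separable cells and matches hybridisation on adjacent sections.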